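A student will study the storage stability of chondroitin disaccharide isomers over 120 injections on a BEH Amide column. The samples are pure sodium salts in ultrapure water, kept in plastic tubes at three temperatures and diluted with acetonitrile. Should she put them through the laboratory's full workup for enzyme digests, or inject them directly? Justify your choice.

Model answer: A long series exposes one column repeatedly to everything in the samples, so minor ingredients left from preparation can matter. With enzyme digests containing calcium, BEH Amide separation reportedly deteriorates quickly, probably because of the calcium, and overlapping isomers can inflate results. Such digests therefore receive EDTA to 2.5 mM to protect the column, even though heat stops the enzymes.

That concern requires a source of calcium. These solutions contain neither digestion buffer nor biological specimen, and the counterion is sodium. EDTA would have no sample calcium to bind, and there is no protein to inactivate or filter out. She should inject directly, with her ordinary calibrators and controls.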